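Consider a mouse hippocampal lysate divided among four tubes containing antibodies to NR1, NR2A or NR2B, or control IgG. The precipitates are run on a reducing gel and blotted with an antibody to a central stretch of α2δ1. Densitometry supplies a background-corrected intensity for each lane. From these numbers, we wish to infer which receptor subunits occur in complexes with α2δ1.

For partner p, the unsaturated signal is S(p) = A(p) × R(p), where A is the α2δ1 recovered and R is how well the antibody recognizes that pool. Comparing lanes assumes constant R, which a strong input cannot establish. If R approaches zero for some pools, shared binding can appear NR2A-specific.

We therefore need independent epitopes. Blot every precipitate for N-terminal α2 and δ1, and infer association when both repeatedly exceed IgG. Dividing internal by N-terminal signal cancels A, so varying ratios suggest unequal recognition. Check this directly, since evidence is slight and glycosylation is an unproven explanation.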